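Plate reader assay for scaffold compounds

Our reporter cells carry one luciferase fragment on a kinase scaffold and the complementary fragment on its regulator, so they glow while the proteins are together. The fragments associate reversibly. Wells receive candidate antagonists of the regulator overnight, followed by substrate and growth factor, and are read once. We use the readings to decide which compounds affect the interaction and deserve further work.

Hits are normally picked from the dimmest wells, which misses compounds that stop a stimulus from breaking a complex. For example, EGF frees calmodulin from overexpressed KSR1, and CGS9343B prevents this without shifting resting binding. Whether your pair behaves similarly must be tested.

1. Confirm that the medium supports a resting signal, or no loss will be visible.
2. Read growth factor alone at 0, 1, 5 and 10 minutes, and choose the plateau. Its direction determines what a hit looks like.
3. Run compound and vehicle, with and without growth factor, on three separate days. This exposes resting effects.
4. Normalize light to scaffold abundance, set resting vehicle to 1, and calculate stimulated minus resting. Vehicle near −1 and compound near 0, with equal baselines, means blocked release. Keep these bright wells as hits.
5. Check viability, expression, other partners, luciferase activity and receptor activation to catch indirect effects.
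6. Image signaling by compartment, since more complex can mean less output. Confirm with an unrelated inhibitor and endogenous proteins.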